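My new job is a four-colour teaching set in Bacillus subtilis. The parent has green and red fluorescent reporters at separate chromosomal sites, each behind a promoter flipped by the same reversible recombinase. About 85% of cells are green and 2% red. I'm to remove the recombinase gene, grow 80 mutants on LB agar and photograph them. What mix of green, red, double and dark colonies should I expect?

There are four possible outcomes, but the cells I start from aren't spread evenly over them. Taking out whatever moves a system between states doesn't deal the cards again. Everyone keeps the hand they held, and close relatives may well hold the same one.

Treating the switches as independent, I get roughly 67 green, 12 dark, one or two double and, most likely, no red-only colonies. Red-only is 0.3% of the population, so I'd need about 1,000 independent mutants to be 95% sure of it. If mine share a recent ancestor, the whole plate might be green. Either way, I probably won't have a set.

What I can do is reopen the switches in one confirmed mutant, using the recombinase on a replicating plasmid, and close them again by curing it. With a Bacteroides recombinase this can take away the bias and deliver every combination from one parent. Greater expression might explain that, but it isn't proven, and my enzyme could keep its preference.

So I'll run orientation PCR on the plasmid carrier, the mutant and the original strain, looking for a good share of both orientations at each reporter. If the skew persists, I'll extend growth or adjust expression. Once it eases, I'll passage several cultures without antibiotic, score about 30 sensitive clones, and enlarge the screen if any colour is under 10%. I'll keep only isolates that lack the plasmid by PCR and stay one colour on restreaking.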